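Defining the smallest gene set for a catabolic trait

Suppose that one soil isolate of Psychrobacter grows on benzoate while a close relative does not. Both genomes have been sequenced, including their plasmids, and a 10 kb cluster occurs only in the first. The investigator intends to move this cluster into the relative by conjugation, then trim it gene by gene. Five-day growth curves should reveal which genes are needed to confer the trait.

The whole deletion series will share one backbone, so establish first that the recipient can replicate it. A broad-host-range vector such as pBBR1MCS-2 looks suitable but can fail outright in Psychrobacter. Mating only delivers DNA. If the plasmid is not copied afterward, no adjustment of the mating will give true transconjugants. Adding a native replication module can remove this barrier.

The evidence for failure is limited and laboratories disagree. The plain vector works for complementation in at least one strain. Keep any vector already shown to replicate in your recipient, and otherwise proceed as follows.

1. Select a shuttle with a native Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer. One option is pPS-BR, which can be delivered by triparental mating.
2. If no shuttle is available, amplify the replication gene of a Psychrobacter plasmid together with its promoter and origin. Insert it into a mobilizable backbone without interrupting existing functions. Consult the recipient's genome and avoid close relatives of its resident replicons, which may be incompatible.
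3. For a 10 kb cluster, consider a replicon from a large plasmid. Such vectors can carry inserts of this size, although their superiority over small-plasmid replicons is unproven.
4. Mate the empty vector into the actual recipient. This is the decisive test. Include plain pBBR1 if it remains a candidate, and compare transconjugants per recipient. Success with the shuttle alone implicates replication. If neither succeeds, check the donors against a known permissive host, then examine selection, restriction barriers and other replicons.
5. Recover intact plasmid from purified transconjugants. Grow them for five days without antibiotic, plate nonselectively, and calculate retention as resistant colonies divided by colonies tested.

Only then clone the cluster and its shortened versions. With maintenance established, a failure to grow on benzoate is much easier to attribute to a missing gene.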